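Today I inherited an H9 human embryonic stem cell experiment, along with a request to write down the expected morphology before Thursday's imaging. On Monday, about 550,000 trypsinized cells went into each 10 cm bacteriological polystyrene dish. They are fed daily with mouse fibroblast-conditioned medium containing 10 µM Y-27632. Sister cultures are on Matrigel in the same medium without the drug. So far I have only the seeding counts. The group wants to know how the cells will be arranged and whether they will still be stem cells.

A quick answer of "floating aggregates, with better survival" would get both location and arrangement wrong. I expect mostly separate cells attached to the plastic.

Rho activates ROCK, which inhibits myosin phosphatase and so keeps myosin II active at junctions. Continuous Y-27632 loosens those junctions. It also permits attachment, although that mechanism is unresolved.

My prediction rests above all on surface, medium and dose together. Without the drug, most cells would fail to attach here. With mTeSR they would fail despite the drug, probably for lack of attachment factors, and would need poly-D-lysine. On Matrigel in conditioned medium, colonies persist at 10 µM and loosen at 20 µM.

Here is what I will do.

1. I will keep the inhibitor in every feed. Monday's seeding was about 10,000 cells/cm², which is suitably sparse.
2. On Thursday, day 3, I will focus on the dish surface and look for compact cells with large nuclei.
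3. I will passage with trypsin-EDTA every 3–4 days at the same density, because small clusters appear by day 5. Doubling should take a little over 30 hours, slightly longer than on Matrigel.
4. I will stain both conditions for Oct3/4 and E-cadherin. The contact index is the number of Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. I need about 50–100 cells in at least five areas, in three independent experiments. A blot cannot substitute, since total E-cadherin may stay unchanged.
5. I will confirm Oct3/4 and Nanog expression, three-germ-layer potential, and colony formation after a return to Matrigel without inhibitor. Scattering alone does not show differentiation.

The evidence comes from one laboratory and leaves chromosome stability open. I will therefore settle our dose and density against the colony controls and request a karyotype if we keep these cultures.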